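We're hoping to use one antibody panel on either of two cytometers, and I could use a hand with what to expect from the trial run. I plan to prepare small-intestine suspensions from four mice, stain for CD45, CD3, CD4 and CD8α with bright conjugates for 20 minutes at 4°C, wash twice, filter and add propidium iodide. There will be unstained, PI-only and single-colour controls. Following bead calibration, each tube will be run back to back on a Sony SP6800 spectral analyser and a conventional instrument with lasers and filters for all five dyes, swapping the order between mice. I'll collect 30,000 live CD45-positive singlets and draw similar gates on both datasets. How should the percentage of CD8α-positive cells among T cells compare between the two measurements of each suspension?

Both instruments are counting the same stained cells by their emitted light, so I ask what else could put an event in the CD8α gate. Gut preparations contain autofluorescent epithelium, macrophages and dying cells, which spectral unmixing can handle differently from conventional compensation. But an impostor would have to be a PI-negative singlet and pass both the CD45 and CD3 gates. If no CD8α staining were present, I would expect only a dim background tail, which the controls will show, well below a bright conjugate. Shifting the result by five points among, say, 10,000 T cells would take hundreds of misclassified events, which seems unlikely.

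I also wonder about fragile intestinal lymphocytes dying between runs. The loss would have to be large and subset-selective within minutes, and swapping the order keeps it from favouring one instrument.

I therefore expect closely matching CD8α percentages for each suspension, roughly within one to three percentage points, with no important consistent offset. Counting error alone contributes about half a point per measurement. Intensities and background will look different, so I would place each gate in that instrument's own gap between populations. Differences between mice will probably exceed those between cytometers.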